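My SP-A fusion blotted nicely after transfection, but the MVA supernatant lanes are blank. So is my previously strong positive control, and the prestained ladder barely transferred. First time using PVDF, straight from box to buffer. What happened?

The PVDF almost certainly never wetted. Unlike nitrocellulose, it is very hydrophobic and needs a dip in alcohol before it will take up buffer and bind protein. Even transfer buffer containing 20% methanol won't do that reliably. With the ladder and positive control both failing, this blot tells you nothing about your MVA expression.

Run a fresh gel, since rewetting and reprobing the old membrane won't recover protein that never bound. Put the new PVDF in 100% methanol for 15 to 30 seconds, until it changes from opaque white to evenly translucent. Ethanol also works. Rinse it in water for a minute or two, then equilibrate in transfer buffer for at least five minutes. Keep it wet while assembling the stack, and return it to methanol if white patches appear. Your usual transfer settings should work, with 100 V for 60 to 90 minutes in a cold tank being typical for a mini gel.

Before blocking, check that the ladder is strong on the membrane and largely gone from the gel, then stain with Ponceau S. If the ladder is still in the gel, check the current, buffer and stack contact. If it has left the gel but isn't on the membrane, make sure the membrane was on the positive electrode side. You can always go back to your previous membrane if you need the answer quickly.

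On the repeat, load the positive control, the MVA supernatant and, if you have it, some infected cell lysate. Should the control come back while the supernatant stays blank, the lysate will help distinguish poor secretion from poor expression without another day of blotting.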